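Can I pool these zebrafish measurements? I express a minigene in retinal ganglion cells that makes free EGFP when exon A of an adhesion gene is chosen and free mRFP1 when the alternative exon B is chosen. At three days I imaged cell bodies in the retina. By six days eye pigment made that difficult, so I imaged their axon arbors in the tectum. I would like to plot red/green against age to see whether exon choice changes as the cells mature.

As collected, age is confounded with compartment. Splicing happens in the nucleus, but that does not guarantee one fluorophore ratio throughout a neuron. In larval fly motor neurons, such reporters can lean further toward the dominant exon in terminals. The evidence covers a single gene and may not carry over to fish, so test for a shift in either direction.

Build your time course from arbors at both ages. Then, at an age when both sites are visible, image somata and arbors using your construct and a second with the fluorophores swapped.

For each fish, calculate D = log2[(B/A in arbors)/(B/A in somata)], and average within each construct. The mean of the two construct values estimates the shift independent of color, and half their difference estimates the color effect. Vary your background subtraction too, since errors in the dim channel can mislead both constructs alike.

For the plot, use sqrt(R1 × R2) at each age, where R1 is arbor red/green with B red and R2 is arbor green/red with B green. Label it as a reporter ratio until endogenous RNA confirms it.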